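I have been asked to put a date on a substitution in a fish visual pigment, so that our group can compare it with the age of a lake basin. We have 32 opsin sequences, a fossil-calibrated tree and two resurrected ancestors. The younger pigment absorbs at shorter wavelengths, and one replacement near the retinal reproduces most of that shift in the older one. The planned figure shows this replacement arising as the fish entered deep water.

Any date I give will be the date of a branch, so I first need to know that the replacement belongs there. The spectra cannot tell me. If our few descendants each gained the residue later, reconstruction could merge those gains into one early event, and the mutant would be just as blue-shifted.

Most of my effort should therefore go into sampling. I will collect every usable opsin from genomes and transcriptomes, especially early-branching fish within each lineage, plus close outgroups. Then I will rebuild the tree and both ancestors, relist their differences, check the site's posterior probabilities at both nodes and count its origins. Absence in early branches with presence in separate nested clades would suggest convergence. I will also look for intermediate residues if the codon needs several changes, and subsample to see whether placement settles.

If the replacement stays put and works in the revised older pigment, I can report that branch's age range. If it moves, I must date each gain separately and test other candidates for the original shift. The basin comparison waits until then.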